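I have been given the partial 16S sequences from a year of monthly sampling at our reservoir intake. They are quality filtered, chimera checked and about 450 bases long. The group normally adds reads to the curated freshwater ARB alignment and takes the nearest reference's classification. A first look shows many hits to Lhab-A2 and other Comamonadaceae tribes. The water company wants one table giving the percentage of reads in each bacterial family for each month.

Is there any reason to depart from our routine? I know it can mislead among closely related genera. So few bases separate them that small errors in the reference alignment can change the branching, and the labels can inherit those errors. Lhab-A2 itself appears to contain both true *Limnohabitans* and relatives of *Polaromonas*. To name a genus, I would need to add every neighbouring genus, realign references and reads together, and see whether the groups held at different sequence lengths.

But this table stops at family. Both parts of Lhab-A2 belong to Comamonadaceae in our taxonomy, as do *Rhodoferax* and *Curvibacter*. A read that moves from one of these genera to another still adds one count to the same row. Resolving them would leave the percentages unchanged, so the routine is right for this job.

1. I will add the cleaned reads to the curated alignment, leaving the references as they are.
2. I will place the reads in the reference tree and take the family of their nearest references, using our normal acceptance criteria.
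3. I will mark any read without a convincing family placement as unclassified at that rank, and keep it in the total.
4. I will pool all tribes under their families, so the Lhab-A2 reads go straight into Comamonadaceae.
5. For each month, I will divide each family's count by the total number of bacterial reads and multiply by 100. Each month should sum to 100, apart from rounding, once the unclassified row is included.
6. I will record the database version and monthly read totals beneath the table, since family names can differ between taxonomies and percentages from small totals are less precise.

That answers the water company's question, and I can start the usual run today.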